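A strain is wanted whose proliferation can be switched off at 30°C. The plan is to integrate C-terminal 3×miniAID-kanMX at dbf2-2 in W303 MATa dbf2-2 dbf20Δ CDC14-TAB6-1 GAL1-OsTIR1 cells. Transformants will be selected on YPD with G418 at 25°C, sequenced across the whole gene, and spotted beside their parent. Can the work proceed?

Recombination could erase the temperature-sensitive mutations, but the sequencing will catch that.

The plan also loads an extension onto an impaired protein with no substitute. Added bulk can interfere with function, which becomes fatal when the cell has none to spare. That is probably why ordinary dbf2-2 dbf20Δ cells die with either one or three repeats, even without galactose or auxin.

This recipient, however, already carries CDC14-TAB6-1. That dominant allele loosens Cdc14's nucleolar anchoring and reduces the need for Dbf2 enough for the three-repeat strain to grow efficiently. Proceed as planned. Spot at 30°C on YPD and on 2% raffinose, 1% galactose, with and without 0.1–0.25 mM auxin. Correct clones should fail only with galactose and auxin together.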